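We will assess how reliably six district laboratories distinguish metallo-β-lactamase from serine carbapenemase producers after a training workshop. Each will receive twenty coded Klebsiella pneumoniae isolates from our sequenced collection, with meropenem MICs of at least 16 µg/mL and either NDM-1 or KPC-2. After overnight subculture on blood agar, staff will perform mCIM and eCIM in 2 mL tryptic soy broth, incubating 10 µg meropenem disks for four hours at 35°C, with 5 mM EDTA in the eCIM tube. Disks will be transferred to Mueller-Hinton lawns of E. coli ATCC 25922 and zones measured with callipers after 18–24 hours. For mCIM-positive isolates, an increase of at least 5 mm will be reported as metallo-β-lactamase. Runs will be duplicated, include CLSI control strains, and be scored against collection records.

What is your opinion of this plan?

The zone we finally measure reports how much meropenem survived four hours with the isolate, so let's start with the enzyme that destroys it. Both genes usually sit on plasmids, which could be lost before testing and make a competent laboratory look wrong. However, one overnight passage on blood agar is unlikely to displace the producing population, and substantial loss would appear as a negative or indeterminate mCIM, distinguishable from assigning the wrong enzyme class.

In the broth, meropenem leaches from the disk and slowly decomposes. Both losses occur in both tubes, are built into the standard cutoffs, and are checked by the negative control. Porin defects may contribute to these high MICs, but they do not destroy drug and should not mimic a carbapenemase.

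Next we add EDTA, some of which binds calcium and magnesium in the broth. At the standard 5 mM, there should be ample left to deprive NDM-1 of zinc, while KPC-2 keeps working. An isolate carrying both would mislead us, because KPC would empty the disk despite NDM being inhibited. Our isolates are sequenced and carry one or the other, so that concern falls away.

The disk then carries a little EDTA and some Klebsiella onto the lawn. That small amount of chelator is unlikely to enlarge a zone by 5 mm, and the serine carbapenemase control would expose it if it did. Transferred bacteria can produce colonies within the zone, but the standard reading rules address these, and applying those rules is part of the skill being assessed. We expect little or no zone from either KPC tube and a large increase with EDTA for NDM, well beyond calliper error. Interpreting eCIM only after a positive mCIM is also correct.

I am fairly confident that the risk of the method misrepresenting these laboratories is low, and that the scores will reflect how reliably they separate NDM-1 from KPC-2 producers after training. We should go ahead as planned.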